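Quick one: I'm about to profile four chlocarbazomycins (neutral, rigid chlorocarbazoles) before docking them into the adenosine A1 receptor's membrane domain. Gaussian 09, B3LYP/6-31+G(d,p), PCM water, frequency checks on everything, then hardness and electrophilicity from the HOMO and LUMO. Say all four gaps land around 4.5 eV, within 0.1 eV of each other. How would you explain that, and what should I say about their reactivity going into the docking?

Matching gaps suggest that the shared carbazole π system dominates the frontier orbitals, with substituents only nudging them. A receptor pocket is less polar than water, which could matter if it shifted the four differently. For neutral, rigid analogues, though, the gaps should move by only roughly 0.1 eV or less, and mostly together, so the comparison holds.

Describe them as similarly stable electronically, with a hardness of about 2.25 eV (half the gap), and don't rank them on differences that small. Their electrophilicities will also be similar if their HOMO–LUMO midpoints are close. Go ahead and dock, expecting any differences in binding to come mainly from shape, hydrophobic contacts and hydrogen bonding.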